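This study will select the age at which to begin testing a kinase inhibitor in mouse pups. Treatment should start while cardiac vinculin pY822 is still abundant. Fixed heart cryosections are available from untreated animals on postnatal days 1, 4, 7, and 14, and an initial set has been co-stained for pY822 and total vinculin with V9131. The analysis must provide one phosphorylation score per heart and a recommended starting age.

Each score will be the mean background-subtracted pY822 intensity across whole cardiomyocytes, identified by alpha-actinin in thin confocal sections. V9131 will serve as neither mask nor denominator, because it misses the cytoplasmic puncta containing most pY822 in developing heart. Requiring overlap could therefore conceal the best treatment window.

Specificity and thresholds will be established with newborn Y822F tissue or, less conclusively, with phosphatase treatment and a second phospho-antibody. We will recommend an age preceding the main decline in score, provided phospho-to-total band ratios on denaturing blots support that trend.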